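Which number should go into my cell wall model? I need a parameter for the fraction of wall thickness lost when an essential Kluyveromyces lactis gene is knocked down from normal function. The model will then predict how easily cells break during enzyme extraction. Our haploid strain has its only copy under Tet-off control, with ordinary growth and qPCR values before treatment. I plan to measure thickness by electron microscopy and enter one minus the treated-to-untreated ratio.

Measure wild-type walls before choosing that denominator. A strain that depends on one repressible copy can be partly defective without any drug, even with normal growth and transcript. Your ratio would then capture only the additional thinning, and the underestimate would carry into your breakage predictions. This kind of hidden defect is known for one essential gene in diploid Candida albicans. It isn't established for other genes or haploids, so check yours as follows.

1. Make an add-back by integrating the gene, with its own promoter and terminator, into the conditional strain. In C. albicans, 1 kb of each flank works.

2. Find a doxycycline dose that lowers the transcript while largely sparing growth. Verify both in your strain, since fully repressing an essential gene stops growth.

3. Measure wall thickness in the wild-type parent, conditional strain and add-back, side by side, with and without that dose. This step matters most, because one trait can be normal while another is affected.

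4. Test untreated cells under stress too. Heat, Congo red and calcofluor white expose hidden growth defects in the Candida case. Passing these tests doesn't excuse you from step 3.

5. Examine the untreated thicknesses first. If the conditional strain closely matches the parent, your proposed ratio is fine. If it differs and the add-back fails to rescue, check the strain and constructs before fitting anything. If the add-back rescues, the starting defect belongs to the gene's role.

For that last outcome, call the untreated and repressed thicknesses U and R, and the parent's thicknesses without and with drug W and Wd. Report both 1 − U/W, the loss already present, and 1 − R/Wd, the total loss at your dose. Your model asks for the loss from normal function, so enter 1 − R/Wd.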